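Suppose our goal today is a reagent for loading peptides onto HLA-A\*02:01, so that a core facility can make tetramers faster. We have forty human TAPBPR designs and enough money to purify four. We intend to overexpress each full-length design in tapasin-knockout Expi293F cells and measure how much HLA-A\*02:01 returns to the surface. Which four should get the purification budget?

Your reagent has to exchange peptides, and that ranking cannot show that it does. Inside these cells, abundant TAPBPR brings MHC-I back even with the TN6 mutation, which disrupts its grip on folded MHC-I. You could spend everything on poor catalysts.

So attach each design's luminal domain to the transmembrane domain of HLA-G. Now wild type rescues, and TN6 stays down with empty vector. Run all three controls and check expression. Then purify ectodomains from the four best chimeras, and give the facility the one that most accelerates peptide exchange in the tube.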